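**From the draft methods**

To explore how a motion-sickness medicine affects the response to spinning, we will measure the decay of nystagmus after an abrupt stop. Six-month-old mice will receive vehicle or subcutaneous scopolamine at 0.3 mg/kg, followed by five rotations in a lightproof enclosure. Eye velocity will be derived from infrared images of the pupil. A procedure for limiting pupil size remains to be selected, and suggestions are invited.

**Review comment**

The test compound also acts on the structure you use as a marker, and at the site where you would normally regulate it. A systemic antagonist blunts local agonists of its receptor wherever it reaches, so these can't be relied on unaided.

Thus the conventional choice, pilocarpine, would find the sphincter's muscarinic receptors blocked in the scopolamine arm. Oversized pupils give noisy or interrupted traces, in which the faint tail of the nystagmus could vanish. You might then conclude that the medicine shortens the response more than it does.

Please write in pilocarpine plus brimonidine 0.2%/timolol 0.5%, so that the adrenergic drive to dilate is suppressed as well. As this recommendation comes from experience, include a pilot in darkness under scopolamine. A reasonable opening schedule is 1–2 μL of brimonidine/timolol at injection and a matching drop of 1–2% pilocarpine five minutes later, with rotations beginning 15 minutes afterwards and ending within 90 minutes of injection. State explicitly that vehicle animals and any baseline sessions receive the same pair of drops.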